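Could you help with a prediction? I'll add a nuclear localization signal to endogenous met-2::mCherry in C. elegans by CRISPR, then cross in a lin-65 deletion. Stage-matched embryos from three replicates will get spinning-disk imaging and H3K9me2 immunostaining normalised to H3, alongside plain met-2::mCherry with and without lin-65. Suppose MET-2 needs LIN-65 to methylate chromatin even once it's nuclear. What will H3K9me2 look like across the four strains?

A nuclear localization signal recruits importins, so it can carry MET-2 into the nucleus without LIN-65, which normally promotes its nuclear accumulation. It supplies nothing else that LIN-65 might provide, such as help engaging chromatin. Could the added signal itself alter MET-2's activity? A short basic peptide is unlikely to do much to an enzyme that already tolerates mCherry, and both NLS strains carry it, so comparing them isolates the loss of LIN-65. Your NLS strain with intact lin-65 also shows directly whether the enzyme still works.

On your assumption, expect two high strains and two low ones. Plain met-2::mCherry will have normal H3K9me2, and adding the lin-65 deletion will reduce it strongly, with MET-2 more cytoplasmic. The NLS strain will have roughly normal H3K9me2, perhaps appearing a little earlier in embryogenesis. The NLS strain lacking lin-65 will remain low, close to the plain lin-65 mutant.

The telling result is in those last embryos, where mCherry is back in the nucleus but H3K9me2 has not recovered.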